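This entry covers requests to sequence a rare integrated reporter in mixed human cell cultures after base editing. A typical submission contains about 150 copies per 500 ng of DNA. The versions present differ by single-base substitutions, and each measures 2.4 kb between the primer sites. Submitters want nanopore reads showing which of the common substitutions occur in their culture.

Most people would start with ordinary nested PCR, and that is the right choice here. Four ten-cycle rounds separated by bead cleanups are worth the effort when scarce templates of very different lengths share a tube and the long ones must survive amplification. These templates all measure 2.4 kb, so none has a length advantage.

1. Set up at least three independent reactions and a no-template control. Replicates reveal sampling noise, and the control reveals contamination.
2. Run about 25 uninterrupted cycles with outer primers and a proofreading polymerase. Proofreading limits errors that could be mistaken for edits.
3. Dilute the product into a reaction with inner primers and run about 15 to 20 cycles. Nesting supplies specificity against the genomic background.
4. Confirm a single 2.4 kb band, then purify it with beads. There is no spread of target sizes to fractionate or protect.
5. Sequence the replicates under separate barcodes and report substitutions that recur. An early polymerase error can look convincing within one tube but seldom repeats across tubes.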